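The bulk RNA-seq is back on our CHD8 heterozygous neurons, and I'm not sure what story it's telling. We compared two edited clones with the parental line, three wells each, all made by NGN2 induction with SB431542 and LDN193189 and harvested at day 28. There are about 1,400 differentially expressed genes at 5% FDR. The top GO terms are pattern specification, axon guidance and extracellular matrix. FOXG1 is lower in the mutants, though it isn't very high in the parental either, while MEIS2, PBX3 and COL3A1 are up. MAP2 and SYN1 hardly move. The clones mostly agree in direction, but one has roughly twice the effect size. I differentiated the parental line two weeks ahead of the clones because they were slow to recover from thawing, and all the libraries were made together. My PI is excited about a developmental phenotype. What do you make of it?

My first suspicion is a differentiation batch effect. The parental line ran two weeks earlier, so genotype and batch are completely confounded, and neither shared library preparation nor batch correction can separate them. Treating wells as independent replicates also inflates the 1,400 genes.

- Lower FOXG1 with higher MEIS2 and PBX3 suggests shifted regional identity, which varies between NGN2 runs even when MAP2 and SYN1 hold steady. Check OTX2, HOX genes, PHOX2B and PRPH. See whether the runs' media differed too, since replating straight into Neurobasal Plus/B27 Plus can push young neurons posterior.
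- COL3A1 and the matrix terms suggest a few mesenchymal-like cells. See whether COL1A1, DCN and TAGLN are highest in the stronger clone.
- CHD8 could cause either change, but the clones' agreement is weak evidence because they share a batch and comparator.

Check those markers in your existing counts, then confirm CHD8 protein reduction and karyotypes. Run three independent differentiations with all lines side by side, ideally adding an unedited sibling clone. Use standard Neurobasal with B27 without vitamin A for the first week after replating. Give every line two or three passages after thawing, and test about ten genes by qPCR before sequencing again, using differentiation as the replicate.

I'd tell your PI that it is a lead worth one proper repeat. If it holds, correcting the mutation is the decisive test. If it vanishes, those matched samples are the right ones to sequence for a subtler phenotype.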